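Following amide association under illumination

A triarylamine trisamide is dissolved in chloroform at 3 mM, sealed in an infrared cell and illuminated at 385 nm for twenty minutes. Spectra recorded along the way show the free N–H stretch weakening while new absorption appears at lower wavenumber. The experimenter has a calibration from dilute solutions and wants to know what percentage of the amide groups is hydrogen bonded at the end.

Two processes produce such spectra. Hydrogen bonding consumes free N–H, but light also creates radical cations, which deplete the same band. A few percent of radicals can alter the spectra of several times as many molecules, apparently through mixed-valence association with neutral neighbours. Free N–H loss therefore gives only an upper bound, and subtracting the radical percentage cannot correct it.

Calculate α = 1 − A/(cℓε) immediately before and after illumination. Here A is the integrated absorbance near 3433 cm⁻¹, c the total concentration, ℓ the path length and ε the integrated molar absorptivity of dissociated neutral molecules. Report "X% before, at most Y% afterwards, with R% radicals", measuring R promptly by EPR against TEMPO.

Red shifts alone do not show assembly, since oxidised species absorb near 3200 and 1566 cm⁻¹. If N–H loss tracks 1566 cm⁻¹, 820 nm and EPR signals, oxidation may explain it. Claim light-driven assembly only if the stack bands at 3290 and 1655 cm⁻¹ outgrow a matched dark control and scattering agrees. These assignments rest on few compounds, so check them with your own time series.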